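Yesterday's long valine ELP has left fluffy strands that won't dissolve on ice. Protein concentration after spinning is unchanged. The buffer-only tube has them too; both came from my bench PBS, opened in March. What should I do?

Throw out that PBS, because the strands are almost certainly mould or other microbial growth from the bottle. They appear without protein, and your soluble concentration hasn't changed, so the ELP isn't what is coming out of solution. Lint or a salt precipitate is less likely, and fresh buffer fixes those too.

1. Swirl the bottle against a light to look for wisps. If you want confirmation, a drop under the microscope will show branching filaments for mould, coarse irregular fibres for lint, or crystals for salt.
2. Make or open fresh PBS, filter it at 0.22 µm into a sterile bottle and use new tubes. Check your 10× stock if you have one, and replace other solutions made from the old bottle.
3. If you have spare ELP that never met this PBS, use that. Otherwise, spin the sample at about 15,000 g for 10 minutes at 4 °C and pass the supernatant through a chilled, low-binding 0.22 µm filter. Keep everything cold, since a long valine ELP can aggregate near room temperature and stay on the membrane.
4. Run one transition cycle and redissolve in cold, fresh PBS to reduce soluble contaminants, including proteases, which pass through the filter.
5. Run a copper-stained gel, ideally beside an older clean aliquot, because clipped protein would give the same concentration reading. With one full-length band and the usual cloud point, it is fine for routine work. If you see a smear or new smaller bands, start from a fresh prep.

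For cell or animal work, use unexposed material regardless, since filtering won't remove endotoxin or fungal glucans. Repeat any turbidity or light scattering measurements made with the old buffer.

Store the rescued ELP in aliquots at -80 °C, and keep PBS as 50 mL sterile portions in the fridge. For purely physical measurements, 0.02% sodium azide will also keep growth down.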